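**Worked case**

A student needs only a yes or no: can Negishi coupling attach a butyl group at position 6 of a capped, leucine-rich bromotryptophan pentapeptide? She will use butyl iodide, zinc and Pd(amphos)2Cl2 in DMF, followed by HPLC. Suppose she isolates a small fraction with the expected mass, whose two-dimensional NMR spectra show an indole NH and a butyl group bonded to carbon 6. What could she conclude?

An isomer butylated on nitrogen would have the same mass, but the NMR connectivity excludes it.

The plan does put a hydrophobic substrate in a solvent that may dissolve little of it, which probably lets side reactions overtake the intended one. Such peptides can stall and lose bromine in neat DMF, and give better yields in 3:1 to 3:2 DMF/DMSO. That could mislead anyone judging efficiency or interpreting an absence of product.

Her question, however, is whether the bond can form at all. Poor dissolution may reduce the amount of product, but cannot create a correctly connected molecule where no coupling occurred. She can run the reaction in DMF as planned and, given those spectra, answer yes without repeating it in another solvent.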